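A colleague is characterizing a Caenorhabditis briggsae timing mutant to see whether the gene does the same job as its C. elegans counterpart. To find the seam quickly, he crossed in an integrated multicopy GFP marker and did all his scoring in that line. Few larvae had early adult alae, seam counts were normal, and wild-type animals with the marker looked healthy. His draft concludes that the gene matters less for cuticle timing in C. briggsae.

Score the original mutant without the marker before claiming a species difference. In C. elegans lin-42 nulls, some integrated hypodermal arrays remove most or nearly all precocious alae, whereas another leaves them intact. That evidence concerns one allele and does not establish the effect in C. briggsae, but it means this marker needs its own test.

Neither existing check provides one. Wild-type larvae have no early alae to lose, and a reporter can suppress alae without changing seam cell number.

Hatch marked and unmarked mutants onto plentiful food at low density, and follow some individuals through their molts to establish a staging landmark for this species. At the same molt, use DIC to classify alae as absent, partial or complete. Start with about 20 animals per strain, enough to expose a gross effect, and apply Fisher's exact test to both the any-alae and complete-alae fractions.

If the marker shifts either, base the species comparison on unmarked animals. If early alae are also rare without it, the weak phenotype stands.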